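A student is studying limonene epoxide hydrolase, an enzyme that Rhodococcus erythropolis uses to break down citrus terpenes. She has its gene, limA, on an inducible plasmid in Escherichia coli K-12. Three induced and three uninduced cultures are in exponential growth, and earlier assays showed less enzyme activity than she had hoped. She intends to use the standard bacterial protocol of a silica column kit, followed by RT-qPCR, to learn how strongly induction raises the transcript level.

**Question 1. When does work on Rhodococcus genes require a special RNA extraction?**

It does when the cells being opened are Rhodococcus, or the related Gordonia. Their walls are coated in mycolic acids and can withstand a brief, dilute enzyme treatment. They are reliably opened by 40 mg/mL lysozyme for one hour at 37 °C without detergent, with the RNA then purified on silica. Beating them with steel beads, or following the digestion with TRIzol, seldom provides intact RNA.

**Question 2. Does this student need that treatment?**

She does not, because her cells are E. coli. Resistance to lysis depends on the host's envelope, and carrying one hydrolase gene does not give E. coli a mycolic acid layer. The kit's ordinary protocol was designed for cells like hers. An extra hour of warm incubation would only delay the work and could let transcript levels drift.

**Question 3. How should she get from cultures to an answer?**

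1. She should sample all six cultures at the same time after induction, staying within the column's capacity, and stabilize the RNA immediately.
2. She should pellet the cells and follow the kit's directions for Gram-negative bacteria, including any short, low-dose lysozyme step, then bind, wash and elute.
3. She should digest thoroughly with DNase, since leftover plasmid would amplify with her limA primers.
4. She should measure concentration and purity, looking for both absorbance ratios near 2, and confirm two clear ribosomal bands on a gel.
5. She should reverse transcribe equal amounts of RNA and run qPCR alongside controls without template and without reverse transcriptase.
6. She should subtract a validated reference gene's Cq from the limA Cq for each culture. The induced mean minus the uninduced mean is ΔΔCq, and the fold change is 2^(−ΔΔCq), provided both assays are close to 100% efficient.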